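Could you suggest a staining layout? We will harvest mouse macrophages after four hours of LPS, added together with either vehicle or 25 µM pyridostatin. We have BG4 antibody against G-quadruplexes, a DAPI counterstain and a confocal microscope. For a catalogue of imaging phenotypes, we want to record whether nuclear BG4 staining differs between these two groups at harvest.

Activated macrophages spread, which could distort whole-cell intensities, but DAPI lets you measure nuclei only.

You are also reading a compound's marker under a second treatment, which can remove the marker while the compound still works. LPS given with pyridostatin can do this, erasing the BG4 rise although cytokines remain suppressed. Anyone proving stabilization therefore needs ligand against vehicle in unstimulated cells.

That loss misleads only when the stain is used to infer what the compound did earlier. Your catalogue asks how the cells stain at harvest, and if the groups look alike, that is the correct entry.

So stain your two groups as they are. Measure intensity per nucleus in three independent experiments, and report the ratio as BG4 staining after co-treatment.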